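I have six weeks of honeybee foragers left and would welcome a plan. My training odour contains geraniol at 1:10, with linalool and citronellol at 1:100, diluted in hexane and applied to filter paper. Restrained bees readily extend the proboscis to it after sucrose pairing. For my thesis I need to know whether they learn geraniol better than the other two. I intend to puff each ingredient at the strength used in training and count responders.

Build the experiment around testing every ingredient at 1:1000. At 1:10 or 1:100, even a poorly learnt odorant can recruit about as many responders as the blend, so your counts could miss a real geraniol advantage.

Spend week one verifying, in spare bees, that all three can be learnt and told apart at 1:1000. Pilot your delivery too, since support for this level comes from just one odorant trio. Weaken it if everything matches the blend, or strengthen it somewhat if nothing works.

Next, give 30 or more bees three rewarded trials ten minutes apart and another the following morning. Test without reward at 1:1000, then 1:100, then 1:10, randomising odorants at each step. Between tests, present the blend with 0.5–1 second of feeding. Exclude and report bees that stop responding to it.

Alongside these, run linalool-dominant, citronellol-dominant and equal-ratio groups. If concentration governs learning, the advantage at 1:1000 should move with the dominant ingredient. Report response proportions, Cochran's Q and nine ingredient-versus-blend McNemar tests per group, using a threshold of 0.0056.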